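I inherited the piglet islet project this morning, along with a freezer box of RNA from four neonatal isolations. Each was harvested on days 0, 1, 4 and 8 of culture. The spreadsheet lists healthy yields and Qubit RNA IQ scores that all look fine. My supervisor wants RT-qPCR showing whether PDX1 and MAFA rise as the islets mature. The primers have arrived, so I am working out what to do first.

My baseline worries me. Fresh preparations carry RNase-rich acinar cells, so I should assume days 0 and 1 are degraded, with RNA integrity numbers (RIN) somewhere around 2 or 3. Late amplification there could manufacture the very rise we want. IQ can miss that damage. The evidence is sparse, but I can't rely on IQ until it tracks RIN and reference Ct across my best and worst tubes. I'll run everything on the TapeStation first, drop anything under 5, and compare only days of similar integrity, ideally 7 upward, even if that means starting at day 4.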